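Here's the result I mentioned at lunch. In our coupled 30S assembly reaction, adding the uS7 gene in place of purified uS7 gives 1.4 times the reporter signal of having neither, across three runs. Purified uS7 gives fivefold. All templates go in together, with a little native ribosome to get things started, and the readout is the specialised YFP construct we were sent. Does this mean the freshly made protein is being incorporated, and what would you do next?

It suggests incorporation, but doesn't yet show it. If all three runs exceeded their paired controls, you have about a tenth of the rescue given by purified uS7 (0.4 above baseline versus 4). Extra DNA can also shift expression or reporter leak through the native ribosomes.

Next I would compare the uS7 gene with an early-stop version at the same concentration, each with and without the specialised 16S rRNA or its template. A gain that needs both intact uS7 and that rRNA is good evidence of functional incorporation. The reactions without 16S also measure leak, which varies between labs even for published reporters. If it makes up most of your baseline, one option is to replace both the standard strong Shine-Dalgarno sequence and the anti-Shine-Dalgarno with their complements, so native 16S pairs poorly with the reporter. That pair needs bS1 and may not help everywhere, so retest it for leak.

The likeliest reason for weak rescue is timing, since the rRNA can misfold and resources run down while uS7 is still being made. In the same experiment, express uS7 for about two hours, then add it to a fresh assembly reaction with the reporter. Too little protein is the next possibility, so titrate the template over about a tenfold range and check soluble yield against purified uS7 on a gel or blot. Also try purified uS7 plus the gene. If that falls well below fivefold, competition for resources is hurting you, and you should use less template.

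For direct proof, label the new protein with fluorescent or heavy lysine and look for it in purified assembled 30S, ideally using tagged 16S to exclude native subunits.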